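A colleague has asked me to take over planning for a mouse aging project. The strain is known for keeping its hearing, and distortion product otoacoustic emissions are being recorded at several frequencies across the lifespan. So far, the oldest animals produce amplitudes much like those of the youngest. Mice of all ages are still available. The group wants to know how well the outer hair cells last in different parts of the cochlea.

The plan needs direct cell counts, because steady amplitudes cannot tell me how many cells remain. Emissions can look almost youthful when roughly half to three quarters of the outer hair cells are gone from the corresponding place. The reason is unsettled. Survivors may sustain the signal, basal cells may contribute, or the frequency map may be imperfect.

1. I will reserve young, middle-aged and old cochleae, preferably from recorded ears. Apical loss may be visible by about ten months.
2. I will prepare whole mounts labeled with phalloidin and a hair cell marker such as myosin VI.
3. I will sample from apex to base, logging distance from the apex and including every place we intend to discuss. This coverage matters most, since loss can start apically and make low and middle frequencies especially misleading.
4. I will score inner and outer hair cells separately in 100 micrometer lengths, taking more fields where gaps are uneven.
5. I will calculate percent survival as 100 × old density / mean young density at the same place. The reference must be our own strain, because starting densities differ.
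6. I will compare survival with amplitude change at each frequency. Where they conflict, I will check the map and nearby fields, and keep any low count that holds up. Scanning electron microscopy can show the remaining bundles, and quieter stimuli may expose a deficit.

If histology falls through, I will write, "Emission amplitudes were maintained at the levels tested. Outer hair cell survival was not assessed, and substantial loss cannot be excluded." Even "preserved function in this region" would imply too much.

The size of the mismatch is known from males of one strain, so ours may differ, and I cannot convert decibels into cells. Nor would a later fall in amplitude prove cell death, since living cells can malfunction.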